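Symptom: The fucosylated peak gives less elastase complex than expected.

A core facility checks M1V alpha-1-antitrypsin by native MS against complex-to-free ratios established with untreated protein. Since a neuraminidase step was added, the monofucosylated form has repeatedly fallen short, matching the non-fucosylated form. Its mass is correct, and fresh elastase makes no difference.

This pattern arises when digestion removes the sialylated tips through which core fucose appears to favor complex formation. The fucose survives, but its advantage does not, so untreated references overpredict binding.

Compare untreated and completely desialylated aliquots at one substoichiometric elastase dose in at least three independent experiments. Divide the monofucosylated complex-to-free ratio by the matching non-fucosylated ratio. If the digested quotient and its uncertainty fall within tolerance of one, give both digested forms one reference. Keep separate references for sialylated M1V, and recheck the digestion's effect for every new protein or variant.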